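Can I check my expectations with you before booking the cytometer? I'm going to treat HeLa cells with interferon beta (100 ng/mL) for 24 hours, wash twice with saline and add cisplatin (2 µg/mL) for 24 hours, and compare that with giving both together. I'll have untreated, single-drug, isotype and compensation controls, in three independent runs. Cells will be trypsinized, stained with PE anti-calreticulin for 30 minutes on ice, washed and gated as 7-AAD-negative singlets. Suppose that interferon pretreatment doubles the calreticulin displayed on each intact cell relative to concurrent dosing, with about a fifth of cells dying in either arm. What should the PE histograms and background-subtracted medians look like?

Let's start with what surface staining assumes. It grew up around blood cells, which are already in suspension, with intact membranes and undisturbed surface proteins. Our HeLa cells need trypsin, which could remove some calreticulin. However, brief trypsinization is routinely compatible with this stain, and losing the same fraction in both arms preserves the ratio. We would be misled only if digestion differed between arms or pushed the signal down to background. Neither is likely with short, matched harvests, and a pilot comparison with EDTA detachment would check it.

What about membrane integrity? Leaky cells expose their large internal calreticulin store, so unequal killing could mimic increased display. Here about a fifth die in either arm, and we exclude them with 7-AAD. Some early apoptotic cells will remain, but their calreticulin really is on the surface. With PE spillover into 7-AAD compensated, toxicity is a poor explanation for a doubled median.

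So we should expect overlapping PE histograms, with the pretreated population shifted to the right and its background-subtracted median about twice that of concurrent dosing. The shift will be at most about 0.3 of a decade on a log axis, and smaller when background is substantial. For illustration, with an isotype median of 100, a concurrent median of 300 would become about 500, giving corrected values of 200 and 400. We should subtract each treatment's own isotype, since cisplatin can change cell size and autofluorescence, and compare medians, since percent positive need not double. We can go ahead and book.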